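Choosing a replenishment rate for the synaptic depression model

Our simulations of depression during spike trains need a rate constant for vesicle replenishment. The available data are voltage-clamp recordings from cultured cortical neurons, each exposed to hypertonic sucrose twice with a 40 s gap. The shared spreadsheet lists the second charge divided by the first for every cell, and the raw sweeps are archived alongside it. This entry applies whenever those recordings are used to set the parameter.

Check access resistance before both pulses, and never convert the raw ratio straight into a rate.

1. Divide the test step preceding each pulse by its peak capacitive current. Sucrose itself may roughly double this resistance, although evidence for that size is limited.
2. If those steps are missing, record again with 5 mV steps, because checks at the beginning and end can miss reversible increases.
3. Use uncorrected ratios only to compare groups with similar currents and resistance changes. Rising resistance shrinks the second response, so the fitted replenishment would be too slow.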